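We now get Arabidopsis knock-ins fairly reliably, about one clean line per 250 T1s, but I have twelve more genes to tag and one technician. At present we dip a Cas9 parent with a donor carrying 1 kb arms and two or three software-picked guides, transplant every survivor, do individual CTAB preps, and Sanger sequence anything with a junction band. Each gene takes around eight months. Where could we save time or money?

Your biggest saving is to screen pooled seedlings before transplanting. At your rate, twelve genes means about 3,000 preps just to average one line each, and a 95% chance of a line takes about 750 T1s per gene. I'd make these changes, in order:

1. Grid survivors on plates or leave them in trays, and pool leaf snips in groups of 8 to 12 for a quick 96-well extraction. Run one junction PCR, split positive pools, and pot only the hits. First check that a known knock-in is detectable at that dilution, since the product exceeds 1 kb.
2. Test guides before building donors, because cutting efficiency strongly affects targeting. Protoplast transfection and amplicon sequencing take two or three weeks for the whole set. Keep the best guide cutting within about 10 to 20 bp of the insertion site, and make the donor immune to it. If protoplasts aren't routine, check indels in the first 24 T1s and abandon weak constructs early.
3. Default to one cassette of that guide, confirming that it cuts in your Cas9 parent. When one guide targets well, extras may add no cutting and can reduce clean knock-ins while junction bands stay common. Save them for genes with poor targeting or untested guides. This varies between loci and labs, so run your usual design alongside for the first two genes and compare full-length alleles per T1.
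4. Sequence later. Require both junctions and a full-length outside-primer product, reserving CTAB for those candidates. One nanopore amplicon sample then replaces several Sanger reactions.
5. Buy the arms as synthetic fragments for one standard backbone and tag cassette. This usually costs less than the cloning time it saves.
6. Dip three or four genes every month or so, keeping Cas9 parents coming into flower. Collect surplus seed, screen in batches, and stop at two independent lines. Use a parent seed lot that has already worked, as silencing can creep in.
7. Grow positives under 20 to 22 hours of light to trim each generation, and start checking expression in T2 while segregating out the transgenes.

I'd keep the Cas9 parent and 1 kb arms, since they work. Expect perhaps six months per gene, with all twelve overlapping across 12 to 15 months. Where you only need localisation and have a mutant, a native-promoter complementing transgene is much cheaper.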